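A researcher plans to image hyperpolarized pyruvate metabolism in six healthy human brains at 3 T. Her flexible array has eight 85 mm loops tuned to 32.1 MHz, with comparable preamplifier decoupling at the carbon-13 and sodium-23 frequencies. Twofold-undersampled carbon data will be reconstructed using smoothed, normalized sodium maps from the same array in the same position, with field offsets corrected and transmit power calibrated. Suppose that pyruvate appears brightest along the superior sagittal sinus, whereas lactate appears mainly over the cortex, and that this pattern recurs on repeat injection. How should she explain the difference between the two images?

Before a biological explanation is accepted, the borrowed coil maps deserve consideration, because errors in their magnitude or phase could misplace carbon signal. Sodium resonates at about 33.8 MHz at 3 T, only 5% above carbon. At both frequencies the wavelength in tissue is roughly a metre, so the fields of 85 mm loops are governed mainly by geometry. The array stays in place, and comparable preamplifier decoupling removes the main reason for coupling to differ. Residual errors should be modest, and twofold undersampling with eight elements is unlikely to amplify them much. Producing this contrast would require large errors that moved one metabolite onto a recognizable vein while placing the other over cortex, although both use the same maps and field offsets are corrected.

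Surface loops also favour superficial structures, and normalized maps do not necessarily remove that weighting. This could appreciably exaggerate the brightness of both sinus and cortex relative to deep brain. It multiplies both metabolites by essentially the same factor at each location, however, so it cannot explain why their distributions differ.

She should explain the difference as vascular substrate versus tissue product. Injected pyruvate remains largely in the blood during the brief life of its polarization, because only a fraction crosses the blood-brain barrier on each pass. The superior sagittal sinus is a large pool of blood and therefore appears bright. Labelled lactate arises mainly after pyruvate enters tissue and lactate dehydrogenase exchanges the label into the existing lactate pool, which favours well-perfused, metabolically active grey matter. The cortical signal thus reflects delivery, transport and label exchange in normal brain, and should not be read as net lactate production or hypoxia.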